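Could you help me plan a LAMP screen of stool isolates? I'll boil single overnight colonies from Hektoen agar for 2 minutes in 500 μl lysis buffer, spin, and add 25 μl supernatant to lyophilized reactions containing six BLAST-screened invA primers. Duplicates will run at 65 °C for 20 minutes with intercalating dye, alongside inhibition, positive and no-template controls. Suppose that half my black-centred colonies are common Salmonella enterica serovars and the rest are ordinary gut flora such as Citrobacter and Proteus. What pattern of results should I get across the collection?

A black centre on Hektoen only indicates hydrogen sulfide production, so the question is whether the lookalikes could also amplify. Citrobacter is a fairly close relative of Salmonella, but invA lies in Salmonella pathogenicity island 1, which ordinary Citrobacter and Proteus lack. LAMP with six primers recognises eight sites within a short stretch of DNA, and yours have been screened for other matches, so cross-amplification is very unlikely. Stopping at 20 minutes also leaves little time for the nonspecific products that an intercalating dye can reveal in long runs.

Common S. enterica serovars carry invA, and a boiled colony in 500 μl should supply very roughly a million or more copies per reaction, far above the detection limit.

You should therefore get a clean split, with about half the isolates positive. The Salmonella colonies should amplify in both duplicates, typically within roughly 5–15 minutes, while Citrobacter, Proteus and the other flora stay flat. The positive and inhibition controls should amplify, and the no-template controls should remain negative.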